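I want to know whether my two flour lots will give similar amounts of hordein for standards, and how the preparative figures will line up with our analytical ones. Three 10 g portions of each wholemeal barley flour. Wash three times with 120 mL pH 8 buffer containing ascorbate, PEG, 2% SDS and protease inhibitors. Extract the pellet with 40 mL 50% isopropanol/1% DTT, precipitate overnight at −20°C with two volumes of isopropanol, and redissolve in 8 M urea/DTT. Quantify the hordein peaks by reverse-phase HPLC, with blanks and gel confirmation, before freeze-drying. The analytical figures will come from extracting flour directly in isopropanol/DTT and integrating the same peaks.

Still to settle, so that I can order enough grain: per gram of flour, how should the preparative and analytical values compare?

The comparison depends on whether hordein stays in the pellet during washing. Plain aqueous buffer would remove albumins and globulins while leaving most hordein behind. However, 2% SDS is an effective prolamin extractant. Three washes supply 7.2 g of SDS to roughly 1 g of flour protein, ample to dissolve monomeric hordeins and smaller polymers.

Ascorbate does not efficiently reduce disulfides, so large polymers of B and D hordein should partly survive until the DTT extraction. Most C hordein, along with soluble B and gamma hordein, will be discarded. Incomplete precipitation may add losses, but probably smaller ones. Direct analytical extraction avoids both steps.

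Preparative values should therefore be well below analytical values per gram, plausibly half or less as a rough estimate, with a distorted profile especially poor in C hordein. The lots could also rank differently, because recovery will depend on their polymer content. Clean blanks and hordein bands on a gel would not reveal the loss.

Before ordering grain, omit SDS from the washes and pilot both lots, checking the wash supernatants on a gel. Direct extraction might give roughly 30–50 mg/g, and an SDS-free preparation should come much closer to that. Base the order on the pilot's measured recovery.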